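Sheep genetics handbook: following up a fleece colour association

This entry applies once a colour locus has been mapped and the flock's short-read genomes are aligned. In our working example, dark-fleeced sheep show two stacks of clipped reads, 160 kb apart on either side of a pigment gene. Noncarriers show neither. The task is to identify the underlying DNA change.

The usual first move is to join the stacks into one rearrangement. Hold off, because reads from sequence absent in the reference can stack sharply on a matching repeat in intact DNA.

1. Run long-range PCR across each site in contrasting homozygotes, because heterozygotes can hide longer alleles.
2. Sequence the products with long reads to learn which site actually differs.
3. Splice the recovered allele into the reference, giving misplaced reads their proper home.
4. Remap and confirm that every stack disappears, since leftovers suggest faulty assembly or another variant.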